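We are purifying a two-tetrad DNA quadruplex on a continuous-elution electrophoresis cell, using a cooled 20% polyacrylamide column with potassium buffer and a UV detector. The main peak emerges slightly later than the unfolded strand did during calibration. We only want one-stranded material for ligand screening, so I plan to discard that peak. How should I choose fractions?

Keep that peak. Your column separates like a slab gel, where loop topology alone can delay a monomer until it travels with multimers.

Concentrate some, let it equilibrate, and take an imino NMR spectrum. Several signals above 12.0 ppm, with everything disappearing immediately in D2O, indicate monomer. Signals mostly below 11.7 ppm, some lasting overnight, indicate multimers. Concentrating can itself create multimers, so dilute DNA and potassium tenfold, separately, and watch for monomer peaks gaining share. Finally, melt and cool at your screening concentration. Hysteresis points to multimers there. Pool fractions on that combined evidence.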